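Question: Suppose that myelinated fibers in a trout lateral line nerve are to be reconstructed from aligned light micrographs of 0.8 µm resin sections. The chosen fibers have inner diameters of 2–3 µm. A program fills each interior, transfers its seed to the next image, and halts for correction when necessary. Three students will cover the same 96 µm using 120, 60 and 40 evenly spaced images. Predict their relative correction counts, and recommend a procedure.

Model answer: The method uses an object's present position to find it again some distance away. As that distance increases, there are fewer opportunities to lose the object but a greater risk at each. Narrow objects are especially vulnerable, probably because even slight drift, distortion or registration error exceeds their margin.

The students' seeds must cross 0.8, 1.6 and 2.4 µm respectively. Which effect dominates is an empirical matter, and comparing tilt with radius cannot decide it, since axons are not regular tubes. For myelinated axons below about 4 µm, sparse evidence puts the totals near 1 : 1.35 : 1.45. The student with the most images should therefore make the fewest corrections, although this remains a prediction for trout nerve and this program.

The recommended procedure is to trace every section, because failures per step are likely to rise faster than the number of steps falls. To test this, the students should use the same fibers, including a proportionate share of the smallest, and compare total halts across the whole 96 µm. They should also inspect paths for undetected switches between fibers. Unless that comparison favors skipping, further reconstruction should proceed at 0.8 µm.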